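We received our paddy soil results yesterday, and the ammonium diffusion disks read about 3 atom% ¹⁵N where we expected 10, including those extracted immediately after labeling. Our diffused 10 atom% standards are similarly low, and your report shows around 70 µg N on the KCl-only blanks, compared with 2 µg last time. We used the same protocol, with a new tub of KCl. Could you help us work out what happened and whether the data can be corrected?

The new KCl is very likely contaminated with ammonium, which would explain the high blanks and the low standards and time zero samples. Adding 70 µg of natural abundance N to about 26 µg at 10 atom% gives 3 atom%. To confirm it, run a colorimetric ammonium assay on fresh solutions of the new KCl and another lot, plus your water alone. If all are clean, test the MgO, acid and disks.

The data can probably be corrected if the blanks are consistent and represent the same KCl volume. For each disk, corrected atom% = (M × A − B × Ab)/(M − B), where M and A are its measured µg N and atom%, and B and Ab are those of the blank (Ab should be near 0.37).

Try this on the diffused standards first. If they return to 10 atom%, apply it to the samples and propagate the blank uncertainty. With a blank this large, an error of 5 µg shifts the result by around 2 atom%, which may swamp modest pool dilution. In that case, re-extract any frozen soil or repeat the incubation, since the existing extracts are contaminated too. Ammonium concentrations also need checking for the same blank.

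Before the next extraction, test the KCl lot and reserve a clean tub for the whole study.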